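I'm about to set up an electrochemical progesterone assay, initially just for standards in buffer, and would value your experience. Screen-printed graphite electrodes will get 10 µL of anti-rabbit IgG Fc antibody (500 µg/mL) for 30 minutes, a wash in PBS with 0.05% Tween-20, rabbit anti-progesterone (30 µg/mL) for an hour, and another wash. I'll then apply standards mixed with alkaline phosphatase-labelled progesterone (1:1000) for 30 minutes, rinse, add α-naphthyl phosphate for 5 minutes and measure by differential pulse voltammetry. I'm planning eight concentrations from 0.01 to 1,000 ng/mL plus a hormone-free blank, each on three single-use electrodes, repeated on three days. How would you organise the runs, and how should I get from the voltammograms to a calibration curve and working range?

My first thought is that there is no separate blocking step, so tracer could stick to graphite. However, 5 µg of capture antibody far exceeds a monolayer, and Tween discourages further adsorption. Background would need to approach the specific signal to spoil the curve, which seems unlikely in buffer. Electrodes lacking anti-progesterone will measure it.

I also wonder about phosphate carryover inhibiting the enzyme, but a final rinse in substrate buffer makes that negligible. I'd use fresh substrate in diethanolamine or Tris at about pH 9.5 with magnesium.

Timing matters more, since naphthol keeps accumulating and a one-minute delay adds roughly 20%. I'd stagger the electrodes to match the measurement time and keep the drops humidified.

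I'd go ahead, running 27 electrodes daily plus background controls, as three blocks that each contain every standard and the blank in random order. Standards should be fresh, with matched solvent and tracer. I'd scan each electrode once, from roughly 0 to +0.6 V against Ag/AgCl, and take the baseline-corrected naphthol peak height, which should fall as progesterone rises. I'd then fit a four-parameter logistic against log concentration for each day, dividing by that day's hormone-free signal to compare days. The detection limit is the concentration corresponding to the blank mean minus three standard deviations. My provisional working range would span 80% to 20% of the specific signal, retained where back-calculated bias and variation stay within about 20%. With eight levels across five decades, only two or three may fall on the slope, so I'd add points there afterwards.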